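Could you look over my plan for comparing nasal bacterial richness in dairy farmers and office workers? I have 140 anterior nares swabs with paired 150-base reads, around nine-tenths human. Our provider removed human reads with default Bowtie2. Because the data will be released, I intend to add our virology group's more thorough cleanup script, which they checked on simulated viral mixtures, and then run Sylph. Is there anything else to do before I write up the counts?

Check the script's alignment settings first. If it runs Bowtie2 with `--very-sensitive-local` and treats mates independently, be prepared for your species counts to fall to about a third, despite the earlier cleaning. Keeping simulated viruses says little about detecting scarce bacteria. Abundance plots will also hide the change, because the dominant species remain.

Keep the provider's files under controlled access and make two versions against T2T-CHM13. Use default end-to-end alignment for one and the sensitive unpaired settings for the other. Drop a pair whenever either mate aligns.

Run Sylph identically on both, and calculate each swab's fractional loss as 1 − (sensitive count / default count). Look at Shannon diversity, which may fall, and evenness, which may rise. Most importantly, estimate the difference between farmers and office workers separately in each version. If it appears in only one, report that your conclusion depends on filtering.

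Publish both sets of counts, since it is unresolved how far the lost calls represent real bacteria or residual human DNA. Deposit the sensitive version, which better protects participants without proving anonymity.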